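Adding a reagent changes a sample in ordinary physical ways as well as in the way you intended. Unless the control reproduces those ordinary changes, the intended mechanism receives too much credit.

Consider acid and base fed into opposite sides of a shallow well to switch a surfactant on and off. The resulting vortices look driven by surface tension. Yet they still form when a surfactant precursor is left out, possibly through buoyancy. Keeping the feeds running while disabling the chemistry shows that it is droplet clustering that needs the surfactant.

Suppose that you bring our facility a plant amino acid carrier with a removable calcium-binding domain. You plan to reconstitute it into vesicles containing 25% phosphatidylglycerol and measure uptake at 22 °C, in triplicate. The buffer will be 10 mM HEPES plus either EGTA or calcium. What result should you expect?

Calcium addition corresponds to the feeds, sensor binding to the surfactant chemistry, and the balancing of lipid charge to the unintended stirring. We would suspect a large apparent activation, whether or not your carrier is regulated. With the mitochondrial carrier citrin in anionic liposomes, removing divalent cations at low salt can abolish transport, apparently by destabilising the membrane, and calcium restores it. Your protein and lipid differ, so this needs checking.

We ask users to reconstitute with 5 mM EGTA and about 3 mM MgCl₂, then maintain about 1.5 mM free magnesium in both assay conditions and the washes. Bring the construct without its calcium-binding domain too. If it is inactive without calcium, raise magnesium until uptake plateaus. Regulation through the domain should then appear as a calcium response in the intact carrier that the truncated one lacks.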